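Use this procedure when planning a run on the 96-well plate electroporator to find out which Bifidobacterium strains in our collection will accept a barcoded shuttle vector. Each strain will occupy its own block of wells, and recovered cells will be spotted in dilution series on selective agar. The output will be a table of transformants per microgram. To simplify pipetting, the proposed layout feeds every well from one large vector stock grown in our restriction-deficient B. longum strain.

Assign the vector source strain by strain, and replace the shared B. longum stock. Plasmid from another Bifidobacterium can transform worse than unmethylated DNA even within a species, as happens in B. longum DSM 20219. Pulsing in a plate does not change that, and a single stock could make a usable strain look intractable.

1. Give each strain vector from its own restriction-deficient derivative wherever we hold one. In NCIMB 8809 and B. adolescentis DSM 20083, this improves on unmethylated DNA by about 100- to 1,000-fold or more.
2. Start the remaining strains on vector from dam⁻ dcm⁻ E. coli JM110. This avoids relying on a relative, although it has not been shown to beat ordinary E. coli.
3. Wherever you are considering the B. longum stock for an unmatched strain, allot ten wells. Use three for that stock, three for JM110 vector, three for ordinary E. coli vector and one without DNA. The ranking in one recipient cannot be assumed for the next.
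4. Check the stocks on a gel and load equal amounts, so that differences in dose do not decide the outcome.
5. Prepare one batch of cells per strain to keep competence uniform. Grow them anaerobically at 37°C in MRS with cysteine and 0.2 M sucrose, plus 0.2 M NaCl for NCIMB 8809. At OD600 0.3–0.4, chill them, wash twice with cold 10% glycerol and concentrate 75-fold.
6. Ice the cells with DNA for 15 minutes, then pulse. Tune the volume and voltage for the plate, because cuvette settings may not carry over.
7. Allow 2.5 hours of anaerobic recovery in broth at 37°C for marker expression, then spot and count.
8. Record each strain's clear winner as its standard source, choosing the simplest in a tie. Where every source is poor, try a small plasmid with the same replicon and marker. Colonies confirm the pulse, selection and replicon, making a matched donor the next step to consider. If none appear, keep restriction as a suspect and revisit those three first.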